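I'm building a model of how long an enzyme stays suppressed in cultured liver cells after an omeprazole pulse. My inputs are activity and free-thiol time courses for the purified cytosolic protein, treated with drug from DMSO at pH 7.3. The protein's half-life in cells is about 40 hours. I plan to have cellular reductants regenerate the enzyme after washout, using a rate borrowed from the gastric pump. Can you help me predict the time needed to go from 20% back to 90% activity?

Your answer depends mainly on whether that regeneration term exists. The pump carries a disulfide made by acid-activated drug. Your protein met unactivated omeprazole, which can produce adducts that even DTT fails to remove, probably carbon-sulfur links at benzimidazole carbon 2. Support for that structure is indirect and its generality is unknown, so settle the matter for your protein first.

1. Keep the drug unacidified, ideally with an acid-activated comparison at the same final pH.

2. Obtain the inactivation input by fitting A(t) = A₀exp(−kt) at several excess doses. Regress k on concentration to get the second-order constant.

3. Supply 5 mM DTT to separate samples at around 75%, 50% and 20% activity, leaving another without it. Only activity gained after addition counts as regeneration. The widening gap between a stalled sample and the falling control reflects drug quenching. Early additions help distinguish a stable adduct from cumulative damage.

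4. Determine thiols before and after 15 minutes in DTT. Clear precipitate, desalt, requantify protein and use Ellman's reagent in SDS. For a 1 cm path, divide ΔA412 by (13,600 × monomer molarity). Restored thiols and activity support a disulfide. Restored thiols alone suggest lasting damage, and no restoration suggests a resistant adduct.

5. Check the interpretation with circular dichroism, size exclusion and reduction of denatured protein. Map one-ring and two-ring adducts by tandem mass spectrometry after DTT, using shifts you have calculated, and mutate candidate cysteines to identify the one responsible.

If activity does not rise, set chemical regeneration to zero in your baseline model. With constant synthesis, unchanged degradation and negligible cell growth, fractional activity then follows a(t) = 1 − 0.8exp(−t ln2/40), with t in hours. Reaching 90% takes three half-lives, or about five days. Verify this with a cell washout, since modified protein may turn over faster. If activity does rise, retain the term but measure its rate with a physiological reductant.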